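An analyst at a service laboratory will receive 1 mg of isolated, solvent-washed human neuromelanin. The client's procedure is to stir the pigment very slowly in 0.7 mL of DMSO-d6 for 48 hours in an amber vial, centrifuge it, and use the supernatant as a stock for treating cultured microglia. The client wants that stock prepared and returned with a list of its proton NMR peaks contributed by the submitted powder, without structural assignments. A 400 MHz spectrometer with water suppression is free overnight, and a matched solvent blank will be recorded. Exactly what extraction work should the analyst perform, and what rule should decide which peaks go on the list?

One milligram in 0.7 mL sets a ceiling of about 1.4 mg/mL, and much of the pigment may remain undissolved. If a tenth dissolves, material with a nominal unit mass of 500 would be near 0.3 mM. An overnight acquisition at 400 MHz can detect reasonably sharp signals at that level, although broad polymer resonances may disappear into the baseline. A sparse spectrum would therefore be plausible.

Incomplete extraction would matter if the list had to describe the whole pigment. Here it accompanies a particular stock, so sonication, heating or repeated extraction would change what the microglia receive. Likewise, associated lipids and residual wash solvents need not be distinguished from melanin. They arrive with the powder, and no structural origin is being claimed.

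The largest signals will come from elsewhere. At 99.9% deuteration, residual protonated DMSO is roughly 80 mM, and just 0.1% water adds about 60 mM. Even a few micrograms leached from a cap could rival the extract, but a blank matched through the same handling accounts for this. Water can shift between samples, and suppression distorts nearby and exchanging signals, so a difference at the water position is not evidence of a powder component.

The measurement needs about 0.55 mL, which is most of the stock. NMR consumes none of it, and residual DMSO supplies the shift reference, so the same liquid can be returned without additives.

Perform the client's single 48-hour extraction and centrifugation exactly as written, handling the blank identically. Record both with the same settings, reference to DMSO at 2.50 ppm, and return the supernatant. List every peak with signal-to-noise of at least three that is absent from, or clearly stronger than in, the blank, excluding DMSO, its satellites and the suppressed water region. This should reliably capture the powder's detectable contribution.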